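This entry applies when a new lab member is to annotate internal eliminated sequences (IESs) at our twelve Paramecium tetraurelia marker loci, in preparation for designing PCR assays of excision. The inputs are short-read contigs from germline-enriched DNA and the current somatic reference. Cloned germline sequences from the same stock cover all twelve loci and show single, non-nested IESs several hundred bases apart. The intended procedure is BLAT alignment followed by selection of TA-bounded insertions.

1. Align the contigs to the marker loci and keep the TA-bounded insertions in the normal way. Across a whole genome, this misses some IESs, including nested forms and pairs separated by one or a few retained bases. The clones show that these loci have neither arrangement, so there are no such elements to lose.

2. Confirm that both flanks of each insertion match the intended locus. This species has many similar gene copies, and a paralogue would give the wrong coordinates.

3. Delete each insertion on the computer, leaving one TA. An exact match to the somatic sequence confirms the junction.

4. Compare the calls with the clones to catch clerical errors. If a contig stops short, take the sequence from the clone, which already covers the region.

5. Record each position and length with the reference version, since coordinates change between releases.

6. Place primers in retained DNA on either side of each IES, so that excised and unexcised templates give different product sizes. Use the standard calls for this, without adding a search for pairs.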